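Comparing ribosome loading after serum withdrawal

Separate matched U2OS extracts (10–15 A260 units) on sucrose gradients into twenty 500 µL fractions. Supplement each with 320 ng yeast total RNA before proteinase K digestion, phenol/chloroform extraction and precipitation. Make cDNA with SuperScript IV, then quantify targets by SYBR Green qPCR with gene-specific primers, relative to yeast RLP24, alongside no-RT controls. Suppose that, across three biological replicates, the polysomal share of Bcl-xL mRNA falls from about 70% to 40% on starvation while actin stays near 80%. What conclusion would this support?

Let's follow what we measure. Each fraction receives the same amount of yeast RNA before extraction, so dividing by RLP24 corrects for differences in recovery and reverse transcription. We then express each fraction as a share of that transcript's total across the gradient. A simple fall in Bcl-xL mRNA abundance would therefore leave the percentages unchanged.

Could the yeast material compete with our human targets? Taking roughly 40 µg per A260 unit, we load about 400 to 600 µg of RNA, averaging 20 to 30 µg per fraction. Our 320 ng is only 1 to 2% of that. It matters proportionally more in sparse fractions, but it remains a modest input for reverse transcription, and gene-specific primers leave nearly all its cDNA unamplified. To turn 70% into 40%, we would need a 3.5-fold change in the polysomal to non-polysomal ratio, affecting Bcl-xL selectively and differing between conditions. An identical spike in every tube is very unlikely to do that.

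We might also worry that the starved extracts suffered ribosome run-off or RNA degradation during handling. Damage sufficient to move so much Bcl-xL should also pull actin out of the polysomes, yet actin stays near 80%. A heavily loaded message can lose some ribosomes and still count as polysomal, so actin does not exclude a milder general slowdown in the cells, but it argues well against collapsed preparations.

We can conclude that serum withdrawal reduces ribosome loading on Bcl-xL mRNA, moving about 30% of its pool out of polysomes while actin remains largely polysomal. This supports reduced translation of Bcl-xL relative to actin, most plausibly through lower initiation. The size of any fall in protein synthesis, and the regulator responsible, would need separate measurements.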